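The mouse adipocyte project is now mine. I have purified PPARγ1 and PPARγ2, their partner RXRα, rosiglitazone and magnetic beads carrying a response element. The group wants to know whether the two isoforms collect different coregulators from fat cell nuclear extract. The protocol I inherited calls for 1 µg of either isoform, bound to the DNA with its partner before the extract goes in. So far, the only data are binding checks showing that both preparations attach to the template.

I need to know where 1 µg sits on each isoform's recruitment curve. The binding checks can't tell me, because two proteins can occupy DNA equally well and still recruit best at amounts several-fold apart. Past the optimum, more receptor brings down less coactivator. A faint band could therefore mean that I should use less.

Would spare DNA sites and pre-binding protect me? I can't count on either. Receptor can come off in the extract and might compete with the beads for coactivators. That mechanism is unproven, and I don't know whether PPARγ shows any decline, so I'll measure it.

First I'll freeze the conditions, including DNA, extract, ligand, volume, incubation and washes, and keep the ratio of RXRα to PPARγ constant. MED1 can be my benchmark and CBP my second known coactivator, with both kept off the candidate list.

Next I'll run each isoform from start to finish at about 0.06, 0.125, 0.25, 0.5, 1, 2 and 4 µg, plus a tube with no added receptor. I'll probe for both coactivators, a region common to the PPARγ isoforms, and a loading control that binds the DNA beads regardless of receptor.

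For each isoform, I'll take the smallest amount that gets MED1 near its best level over background, then check that CBP is well recovered there. If the first or last dose wins, I'll go further in that direction. The two choices needn't agree.

Only then will I compare candidates, side by side on one gel, from three separate pulldowns. I'll record absolute recovery, and also subtract the no-receptor signal and divide by the PPARγ that survives the final wash. This isn't an affinity, and it can shift with dose, so differences need checking one step up, one step down and in adipocytes. A new extract will mean a new titration.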